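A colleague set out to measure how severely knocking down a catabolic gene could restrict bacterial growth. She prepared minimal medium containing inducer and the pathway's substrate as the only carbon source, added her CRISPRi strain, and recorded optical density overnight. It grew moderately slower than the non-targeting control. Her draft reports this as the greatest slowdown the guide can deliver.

The claim needs one more condition. Inducing before growth starts may enrich cells that repress poorly, and the same dose given later can push the minimum rate almost twofold lower. She should start uninduced wells, wait until ln(blank-corrected OD) begins rising linearly, and dose while more than an eightfold increase remains, allowing existing enzyme to dilute. She should then find the lowest slope over short windows and check it against induced non-targeting cells of similar density. Because this advantage has little testing across genes, her original schedule belongs on the same plate.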